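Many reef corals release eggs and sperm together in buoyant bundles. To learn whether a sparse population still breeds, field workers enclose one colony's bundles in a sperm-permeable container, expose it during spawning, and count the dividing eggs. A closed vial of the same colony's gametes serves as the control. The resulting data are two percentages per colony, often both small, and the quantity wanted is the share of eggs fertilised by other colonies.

In species able to self, this quantity requires offspring genotypes. Enclosed eggs meet their parent's sperm, so a few percent fertilisation can be entirely selfing even when the vials read zero. Colonies may differ in self-compatibility, and selfing can begin hours late, after routine scoring. How commonly this happens is poorly known. Check by scoring at three and six hours and noting newly cleaving eggs.

Keep families separate, and take tissue from donors and gravid neighbours. Isolate embryos by the four-cell stage, rear them for about 36 hours, and type larvae and adults at several hundred filtered SNPs. Run a paternity analysis that permits the mother to be the father too. Non-maternal alleles, beyond genotyping error, identify outcrossing. A selfed larva has none and retains about half its mother's heterozygous loci.

Calculate outcrossed fertilisation as total fertilisation × (outcrossed larvae ÷ genotyped larvae). Subtracting the control cannot replace this calculation. Where genotypes are unavailable, present the total as an upper bound and state that selfing could explain all of it.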